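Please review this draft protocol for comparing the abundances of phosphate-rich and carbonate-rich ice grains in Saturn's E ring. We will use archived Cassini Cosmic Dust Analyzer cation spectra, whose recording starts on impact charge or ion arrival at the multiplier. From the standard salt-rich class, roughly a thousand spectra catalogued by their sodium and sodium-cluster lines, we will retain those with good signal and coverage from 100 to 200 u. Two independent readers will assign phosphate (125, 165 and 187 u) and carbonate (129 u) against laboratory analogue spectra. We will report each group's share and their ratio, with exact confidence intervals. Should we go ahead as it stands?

We can start with the assignments. Sodium phosphates give the ions at 125, 165 and 187 u, and sodium carbonate gives 129 u. The rhodium target also contributes ions in faster impacts, and its adducts could fall near these masses, but they would come with a conspicuous 103 u line. Two readers comparing whole patterns with analogues should manage that. Phosphate grains may be few, which exact intervals accommodate, provided the retained spectra are a fair sample.

So we follow a grain into that sample. The trigger starts the recording, but it also determines which part of the spectrum exists. If impact charge fires it, we record from the beginning. If the multiplier fires it, the first substantial ion packet has already arrived, and that line is clipped or absent. In a salt-rich grain, this packet will usually be sodium. A grain could therefore lose the very line used to catalogue it, while its remaining peaks appear at shifted times. The recording window also moves toward higher masses, so our coverage cut may select on trigger mode again.

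Would this cancel in the ratio? It would if both compositions triggered alike, but charge yield depends on salt content, size and speed, so we cannot assume that. Cluster lines might rescue late-triggered spectra, although those patterns also differ with composition. We do not know whether the catalogue already recovers such events, and the size of any bias turns on that. Neither duplicate reading nor confidence intervals can reveal grains that never entered the list, and a few dozen omissions could substantially change a rare group's share.

The risk of composition-dependent selection is enough that we should amend the protocol first. We should search the same observing periods for multiplier-triggered spectra outside the standard class, recalibrating their mass scales without requiring the sodium line, and then compare retention and the phosphate-to-carbonate ratio by trigger mode before pooling.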